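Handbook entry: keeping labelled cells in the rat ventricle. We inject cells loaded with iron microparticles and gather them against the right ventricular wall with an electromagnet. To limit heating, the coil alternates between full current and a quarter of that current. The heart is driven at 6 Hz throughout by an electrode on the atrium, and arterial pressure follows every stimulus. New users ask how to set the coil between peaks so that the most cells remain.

Keep the quarter current on between peaks.

1. Confirm what triggers the beats. When loose particles must do it, the field has to be off for most of each cycle, apparently so that they can loosen and strike again. Here the electrode does it, so pinning the cells costs no capture.
2. Run the usual coil program, because continuous attraction opposes washout and gaps would let blood carry cells away.
3. Watch arterial pressure and coil temperature, since the electrode can shift and sustained current warms the windings.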